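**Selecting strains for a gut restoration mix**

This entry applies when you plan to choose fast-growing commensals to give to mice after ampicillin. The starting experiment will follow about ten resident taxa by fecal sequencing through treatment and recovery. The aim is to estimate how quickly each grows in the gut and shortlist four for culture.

1. **Measure total load in every sample.** Log-ratio Lotka-Volterra fits assume it is constant. When it varies greatly, their growth rates can become unrelated to absolute-fit rates while interactions and drug effects largely persist. This is documented in only one antibiotic-treated mouse dataset, so test it locally.

2. **Calculate the variance of load divided by mean load.** A value near or above 1 is our rough signal to disregard log-ratio growth rates. Lower values still require the remaining steps.

3. **Fit both log-ratios and absolute abundances with ridge.** Use proportions times mean-scaled load for the latter. Elastic net could zero different terms in each.

4. **Compare each parameter class separately.** Subtract the reference taxon's absolute parameters from the rest, then correlate the fits. Matching drug effects do not vouch for growth rates.

5. **Refit with mice removed and growth and interaction penalties altered.** Estimates that switch sign or rank cannot support a shortlist.

6. **Select on growth only if it passes every check.** Otherwise, measure the candidates' growth directly before choosing.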